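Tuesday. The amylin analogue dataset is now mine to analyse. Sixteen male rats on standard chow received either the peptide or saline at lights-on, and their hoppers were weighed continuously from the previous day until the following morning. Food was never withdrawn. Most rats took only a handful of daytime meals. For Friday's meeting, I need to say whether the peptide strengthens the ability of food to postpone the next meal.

Above all, I must work out how full each rat was when each meal ended. Rats often return to the hopper with food still inside them, so the latest meal is only part of the load. I will begin at zero after a long pause on the predose day and iterate:

start = max(0, √(last end) − k × pause/2)²

end = start + meal grams

Both groups get the same k. If I can find a clearance time T for x₀ grams of our chow, k = 2√x₀/T. Otherwise I will tune it to predict held-out saline intervals. I will also try 0.5k and 1.5k.

Next I will regress each complete daytime interval on the preceding end value, treatment and their interaction, with a random intercept per rat to share the sparse data. Night gets its own fit, with fullness carried across. A steeper peptide slope means more delay per gram, whereas a parallel upward shift means longer baseline waiting. Minutes divided by meal grams would blur those together and flatter small meals.

Amylin can slow gastric emptying, which could also steepen the slope. I cannot claim greater sensitivity to fullness without measuring emptying separately.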